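Biological material brings its past into an assay, however uniform the assay is. I've been reading about nematodes reared at 24°C instead of 20°C. Given the same heat shock, they form hardly any large stress granules in the gonad core, possibly through acclimation. A heat-shock reporter still responds normally, so the obvious control misses it.

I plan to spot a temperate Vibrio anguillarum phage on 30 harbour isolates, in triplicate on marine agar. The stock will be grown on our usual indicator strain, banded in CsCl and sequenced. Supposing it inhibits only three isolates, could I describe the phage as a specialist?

I'd be generalising from one upbringing, whose effects can outlast it. The indicator strain is my rearing temperature, and a clean sequence could reassure me as falsely as that reporter. The producing cell probably leaves methyl marks on phage DNA, so I might badly understate the attainable range.

So, no. Changing the propagation host can take a spot-test range from about 10% to 70% of a panel. Identical genomes, CsCl purification and matching restriction-modification annotations don't exclude a shift. I'll grow the plaque-purified phage on at least two permissive hosts, spot the stocks together at equal titre in triplicate, and score clear, turbid and absent zones. Each range will be reported with its producing strain.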